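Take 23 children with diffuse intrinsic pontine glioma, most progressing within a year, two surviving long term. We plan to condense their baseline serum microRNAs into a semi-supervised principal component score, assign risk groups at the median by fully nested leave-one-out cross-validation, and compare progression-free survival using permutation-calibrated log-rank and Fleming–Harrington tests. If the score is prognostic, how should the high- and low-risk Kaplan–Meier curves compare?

Consider first what a microRNA goes through on its way to your score. It circulates protected by Argonaute or a vesicle, waits while the blood clots, and is then spun and frozen. That protection generally keeps it intact through routine handling. Blood cells can add their own microRNAs during the wait, but this would have to track later progression to create a false separation. Nothing you describe suggests that, so it would more likely add some noise.

The two long-term survivors deserve a thought, because they could look as though they carry the result. However, your tests use the order of events, so once these children have outlasted everyone else, further years add nothing. If both fall in the low-risk group, they contribute roughly one standard deviation to the log-rank statistic, which is noticeable but only about half of what significance needs. Your permutations also include those same two outcomes, so their chance placement is already accounted for, provided each permutation reruns the whole nested procedure. They will have more influence on a Fleming–Harrington test weighted towards late events, so fix the weights beforehand. Full nesting also means that neither child's outcome helps build the score that classifies them.

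If the score is prognostic, the high-risk curve should fall earlier and lie below the low-risk curve, with a shorter median progression-free survival, plausibly by a few months. Most children in both groups will still progress within about a year. The high-risk curve will probably reach zero, while the low-risk curve should retain a tail of roughly 17 to 18% if it contains both long-term survivors. With 11 or 12 children per group, each event is a step of about nine percentage points, so the curves may touch early and a real but modest effect may miss significance. Your design is a fair test of that expected separation.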